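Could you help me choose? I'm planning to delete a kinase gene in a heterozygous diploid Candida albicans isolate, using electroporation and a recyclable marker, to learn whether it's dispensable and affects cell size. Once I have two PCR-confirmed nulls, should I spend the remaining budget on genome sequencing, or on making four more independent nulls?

Every clone you add must pass the same test of staying alive. When a change is harmful, that test can keep delivering cells that have escaped the harm. Growth is similarly misleading in Rhodopseudomonas, where cultures under kanamycin can apparently consist mostly of cells without the resistance plasmid, possibly because killing is slow.

Your nulls could all have lost heterozygosity across much of a chromosome, perhaps as the condition of surviving. Six matching clones would then show neither that the parent can spare the kinase nor that it controls size.

Choose sequencing, and include the immediate parent and same-method controls, such as single-allele deletions. Plot allele fractions along every chromosome, looking for runs where 0.5 becomes 0 or 1, since depth can stay normal. If the nulls retain heterozygosity and lack other suspect changes, call the gene dispensable under your conditions. If both have large losses, leave essentiality open and compare each with its own add-back.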